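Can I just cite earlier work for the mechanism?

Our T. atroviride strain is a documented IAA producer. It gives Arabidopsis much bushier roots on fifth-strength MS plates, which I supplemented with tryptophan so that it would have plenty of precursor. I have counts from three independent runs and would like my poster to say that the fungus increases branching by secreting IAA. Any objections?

Best answer: Supplying precursor does not ensure production. A documented producer can give no detectable IAA in weak MS, even with abundant tryptophan, and still make roots bushier.

Set up liquid cultures in your plate medium and in potato dextrose broth. After two days, move the mycelium to fresh portions of each, with or without 10 mM tryptophan, for two more. Extract the acidified filtrates and uninoculated controls with ethyl acetate, away from light.

Run silica TLC beside authentic IAA and develop the colour with van Urk and Salkowski sprays mixed 1:3. Because other compounds run alongside IAA, require the right colour and a stronger spot with tryptophan as well as the right height. Also check whether a 24-hour exposure to each extract activates DR5::GUS seedlings, using IAA and solvent for comparison.

Should only the broth pass, your assays work but your claim lacks support, although traces or production triggered by roots could escape detection. For now, have the poster say that the strain increases branching.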